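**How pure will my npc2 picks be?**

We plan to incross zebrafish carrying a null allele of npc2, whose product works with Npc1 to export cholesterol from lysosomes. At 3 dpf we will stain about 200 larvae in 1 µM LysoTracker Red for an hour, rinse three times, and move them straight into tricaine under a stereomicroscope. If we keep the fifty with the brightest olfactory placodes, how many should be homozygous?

**Best answer**

You are proposing to judge the animals when they are all fully loaded with a stain that normal tissue also accumulates. Two groups can look much alike at that moment even though one will clear the stain far sooner. Ordinary variation between individuals then decides much of the ranking, and the commoner group supplies many of the winners.

Here normal siblings outnumber homozygotes three to one, so I suspect your fifty would include plenty of them. Any later phenotype would then look milder or less penetrant than it is.

My reason is the behaviour of npc1 nulls. At 3 dpf they are only slightly brighter than siblings just after staining. After about two hours in dye-free water, the siblings' placodes have faded and theirs remain bright, probably because their lysosomal compartment is enlarged. I can't promise that npc2 behaves likewise, so I can't give you a number.

To get one, rinse a pilot batch and hold the larvae individually in clean egg water, dark and at 28.5°C, alongside stained wild types. Score the placodes at one, two and three hours, then genotype both bright and dim fish. If retention marks your mutant too, about a quarter should stay bright. Sort at the interval that gives the purest picks while missing the fewest homozygotes.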